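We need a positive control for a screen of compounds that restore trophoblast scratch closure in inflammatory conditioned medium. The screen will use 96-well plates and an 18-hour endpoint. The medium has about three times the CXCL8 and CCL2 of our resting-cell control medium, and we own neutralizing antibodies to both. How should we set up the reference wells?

Your reference has to recreate a normal state in which the targets are still present. Where a little signal helps and a lot hinders, removing it all can leave cells performing as badly as before. Here, saturated wells could stay open, and you might abandon a workable screen for lack of a positive control.

Trophoblast migration probably needs baseline CXCL8 and CCL2, although the evidence is thin, so aim to remove only the surplus. Before screening, run 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL of each antibody, alone and combined, in the scratch assay. Put every dose in both inflammatory and control medium, with isotype wells matched for total IgG. Adopt the lowest dose that brings closure near that of the isotype control-medium wells without slowing cells in control medium. Confirm it and its neighbours on independent batches, and retitrate whenever chemokine levels change.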